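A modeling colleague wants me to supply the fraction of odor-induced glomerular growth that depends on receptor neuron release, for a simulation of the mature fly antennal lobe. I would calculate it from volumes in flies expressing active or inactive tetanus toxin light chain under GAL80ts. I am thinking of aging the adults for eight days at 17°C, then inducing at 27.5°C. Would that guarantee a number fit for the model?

No, it would not. The schedule is workable, but its benefit rests on anecdotes from Or82a-GAL4. I will still start there, because the toxin can harm receptor axons even in adult-only use, and a routine 30°C induction could build injury into the model as release dependence.

The fraction is one minus the ratio of growth with active toxin to growth with inactive toxin, where growth is odor volume minus air volume. Remaining injury could distort it, and so could remaining transmission. Cooling probably helps by yielding less toxin, but it might protect simply by letting some release through, so I have to check both.

I will rear both genotypes at 17°C, age them as planned, and expose them for about four days at 27.5°C. Projection neuron imaging will test the block. Blind scoring will cover axon condition and unnormalized volumes, so that a reduced baseline stays visible.

If the axons are sound and output is gone, I will hand over the fraction. If I can only get one without the other, I will withhold it until another silencing method agrees.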